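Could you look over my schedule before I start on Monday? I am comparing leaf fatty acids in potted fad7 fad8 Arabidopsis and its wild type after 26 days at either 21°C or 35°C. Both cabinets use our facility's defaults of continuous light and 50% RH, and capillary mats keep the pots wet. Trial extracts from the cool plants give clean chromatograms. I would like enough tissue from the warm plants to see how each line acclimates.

The setting that catches my eye is 50% humidity in both cabinets. It gives a vapor pressure deficit near 1.2 kPa at 21°C, but 2.8 kPa at 35°C. Your seedlings may lose water faster than they can draw it from those wet pots, leaving you with stunted or dead plants of both lines.

1. Raise the warm cabinet to at least 80% humidity for all 26 days, bringing the deficit to about 1.1 kPa. Your cool cabinet is already close to that.
2. Verify this at leaf level with the heat on. Install a humidifier if necessary, and confirm that you still have 35°C.
3. Try a few spare pots first, since 80% is a working minimum drawn from narrow experience. If they stall, vary humidity while holding temperature steady.
4. Give the main batch seven days at 17°C before transfer, and keep your harvest date.
5. Collect expanded leaves, noting whether plants are still growing, and quantify their methyl esters. Warm-grown wild type should show much less 18:3 and 16:3.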